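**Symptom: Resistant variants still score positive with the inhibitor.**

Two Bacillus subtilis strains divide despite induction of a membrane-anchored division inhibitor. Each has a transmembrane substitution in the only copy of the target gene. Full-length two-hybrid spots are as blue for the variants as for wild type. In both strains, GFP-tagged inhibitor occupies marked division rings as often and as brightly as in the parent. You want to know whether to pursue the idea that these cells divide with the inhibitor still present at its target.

Accept the two-hybrid result as consistent with retained binding, and go on to test activation and tolerance.

Unchanged colour can mislead when a helix substitution prevents recruitment in the native cell while the full-length proteins still give a signal in the reporter host. Such a mutant has intact division rings but diffuse inhibitor. Your inhibitor reaches the rings normally, with no wild-type target available to bring it there. Lost recruitment therefore does not explain this resistance, and you do not need to build truncated probes before proceeding.

1. Grow the parent and both mutants without inhibitor, using the same medium and temperature. Sample them at the same density in exponential growth, because growth conditions affect length.

2. Stain the membranes so that you can distinguish individual cells within chains. Measure lengths in several independent cultures, and compare the strains using each culture as a replicate.

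3. Compare growth rates as well. A slowly growing strain can be small for reasons unrelated to activation of division.

4. Induce the inhibitor at several levels, and record length and colony formation. This shows how much inhibitor each variant can withstand.

5. Interpret the lengths measured without inhibitor. Short cells with a normal growth rate point towards activation, since hyperactive division mutants are typically short. Normal length makes tolerance of the recruited inhibitor the better working hypothesis, although it does not exclude mild activation.

6. Seek independent support before calling a variant hyperactive. For example, ask whether it rescues a partial defect in another division protein.

Report that the variants confer resistance while retaining inhibitor recruitment. Avoid saying that affinity is identical, because neither colony colour nor ring fluorescence measures it. These observations also leave open how the inhibitor blocks the wild-type target once it arrives.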